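When does a negative test mean that nothing is left? Irradiated soil can pass a sterility check while holding a few resistant cells, which may later multiply and be counted as an added strain. Whenever an experiment responds to less activity than its check detects, something declared dead can produce the result.

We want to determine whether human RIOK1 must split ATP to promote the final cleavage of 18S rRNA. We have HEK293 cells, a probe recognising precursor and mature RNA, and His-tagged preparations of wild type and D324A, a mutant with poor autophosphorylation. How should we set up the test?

The mutant's reputation also comes from a test that may overlook a meaningful remainder. Autophosphorylation is our sterility check, and one ATP cleavage per particle is our survivor. It needs no regrowth to matter, so we must look inside the complex.

On matured 40S subunits, D324A appears to carry ADP and a phospho-aspartate, suggesting that it splits ATP but cannot discharge the products. Rescue therefore cannot establish that catalysis is dispensable.

1. Enrich uncleaved particles by depleting RPS26, and test adding it back, since ATP alone stimulates cleavage only partly.
2. Incubate each RIOK1 protein with particles for an hour in buffer, 1 mM ATP or 1 mM non-hydrolysable AMP-PNP.
3. Compare mature/(mature + precursor) with buffer. Stimulation by AMP-PNP favours binding as the trigger, while failure is ambiguous.
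4. Test single turnover with alpha-labelled ATP, denaturing to count bound ADP. Do not substitute a free-phosphate assay, which misses retained products.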